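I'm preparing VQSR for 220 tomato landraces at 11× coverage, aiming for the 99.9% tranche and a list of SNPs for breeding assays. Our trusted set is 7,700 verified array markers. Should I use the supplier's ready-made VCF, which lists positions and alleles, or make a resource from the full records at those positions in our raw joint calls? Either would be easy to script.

Best answer: Both files rest on a guarantee from one kind of measurement, which you are carrying over to another. Such a guarantee covers whether the thing is there, but not whether the new method captures it well. Training on poorly captured examples probably teaches a filter that defects are normal.

Whichever file supplies the positions, VQSR takes its annotations from your callset. A real marker with lopsided strand support therefore counts as a model call, and a 99.9% tranche pushes the threshold down to save almost all such markers. The likely price is many false SNPs, some of which you would pay to turn into assays. Support for this explanation is indirect, so I can't tell you how many.

Make your own resource, because its records show which markers your reads handle badly. Extraction alone changes nothing, though: you must hard-filter those verified markers before training. Discard records with QD < 2, FS > 60, MQ < 40 or SOR > 3, having looked at the distributions to confirm that the limits are sensible, and count what is left. Declare that subset as both training and truth, with a prior near 13. Leave the supplier's full list out of both roles, and apply the recalibration to your complete raw callset.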